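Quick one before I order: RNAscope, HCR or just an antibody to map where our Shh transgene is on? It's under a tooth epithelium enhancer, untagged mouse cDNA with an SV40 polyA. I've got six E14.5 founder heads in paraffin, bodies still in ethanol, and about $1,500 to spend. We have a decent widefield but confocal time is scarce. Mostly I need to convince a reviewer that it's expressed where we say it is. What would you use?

I'd use chromogenic RNAscope with the red kit. It works well in paraffin, needs only brightfield and shows the histology clearly. HCR is cheaper and better for multiplexing, but autofluorescence makes it harder on paraffin with a widefield. An antibody can't distinguish your Shh from native protein, and secreted Shh spreads beyond the cells making it.

The catch is that E14.5 teeth already express Shh in the enamel knot, and the standard probe will see both transcripts.

1. Send the vendor your construct map before ordering. RNAscope needs roughly 300 bases of unique transcribed sequence, so a long SV40 cassette plus UTRs may qualify, but a short polyA alone won't. If yours qualifies, order that probe. Otherwise, use the stock Shh probe and show signal beyond the normal domain. If you expect expression only within the native domain, ask about BaseScope against a transgene junction, which needs its own kit.

2. Get a quote including Ppib and dapB controls. A kit plus a custom probe could exceed $1,500, so try sharing a core's reagents and oven.

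3. Cut 5 µm frontal sections onto Superfrost Plus slides, covering incisors and molars. Run the control probes on spare sections first to check RNA quality and pretreatment.

4. Stain all six founders alongside a stage-matched nontransgenic head, ideally a littermate. Find that control now, because the argument depends on it.

5. Check whisker follicles, palate, tongue and salivary glands at several levels too, against the control since they have native Shh. A growth signal may preserve cells that normally use an enhancer only briefly, so your domain could be wider than its reporter map. That's only a possibility here, but a site recurring across founders would implicate the construct.

6. Show a whole-head section and a tooth close-up, and report how many founders share the pattern. Agreement among three or more independent insertions argues strongly against position effects, even if some are mosaic.

If the quote is too high, conventional DIG in situ for Shh is a respectable fallback, especially if a neighbouring lab runs it. Keep the bodies cold in ethanol, and embed two or three from expressing founders if your claim is that expression is tooth-specific, since heads alone can't establish that.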